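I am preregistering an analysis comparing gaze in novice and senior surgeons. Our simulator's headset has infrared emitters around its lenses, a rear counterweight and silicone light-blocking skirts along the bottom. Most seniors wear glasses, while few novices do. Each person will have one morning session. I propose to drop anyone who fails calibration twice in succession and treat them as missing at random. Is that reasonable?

Both attempts would share a single fitting, and one group has more hardware to fit inside the headset. If putting a device on bends something across its optics, repeating the measurement just repeats the obstruction. The resulting exclusions follow whatever did the bending.

Here frames might roll the skirts over the emitters. You would lose mainly seniors, and those remaining could be an unrepresentative, younger set.

I can't say that your model does this. On the Vive Pro Eye, though, glasses can press comparable flaps over the illuminators unnoticed by the wearer, which probably causes needless failures. Before registering, fit yours over several frames and see whether any emitter gets covered.

Plan to report exclusions and validation error by eyewear, since even well-fitted glasses reduce accuracy and precision on the Vive, and that could pass for an effect of seniority. Specify warming the headset until all lenses stay free of fog and, if the skirts do shift, folding them down during every fitting. These steps generally let Vive users calibrate in glasses. Then let a second failure count only if the headset was removed, checked for folded skirts and fog, and refitted between attempts.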